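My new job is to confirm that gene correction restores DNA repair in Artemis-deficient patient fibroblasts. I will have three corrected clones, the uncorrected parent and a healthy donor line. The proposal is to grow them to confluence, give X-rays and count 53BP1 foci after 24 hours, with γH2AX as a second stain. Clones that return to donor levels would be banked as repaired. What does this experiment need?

Cells that clear most of their foci can still prove badly defective when breaks are measured directly. Quiescent cells carrying TDP1 H263A do this after camptothecin: the defect looks minor by foci, yet exceeds that of the blocked H493R variant in neutral comets at a doubled dose. I can't assume Artemis and X-rays will do likewise, but my whole conclusion would rest on clearance. γH2AX is unlikely to help, as it marks the same sites.

So all five lines get neutral comets, especially the clones that look cured. I'll use matching confluent dishes and a single dose, piloted for countable foci and measurable tails. I'll score both assays unirradiated, just after exposure and at 24 hours. Lysed slides will run for an hour at 0.5 V/cm in cold 300 mM sodium acetate, 100 mM Tris, pH 8.3, and each line's tail moments will be compared with its own baseline.

I'll bank clones whose foci and tails both recover like the donor's. Any clone that keeps its tails fails, however clean its nuclei look.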